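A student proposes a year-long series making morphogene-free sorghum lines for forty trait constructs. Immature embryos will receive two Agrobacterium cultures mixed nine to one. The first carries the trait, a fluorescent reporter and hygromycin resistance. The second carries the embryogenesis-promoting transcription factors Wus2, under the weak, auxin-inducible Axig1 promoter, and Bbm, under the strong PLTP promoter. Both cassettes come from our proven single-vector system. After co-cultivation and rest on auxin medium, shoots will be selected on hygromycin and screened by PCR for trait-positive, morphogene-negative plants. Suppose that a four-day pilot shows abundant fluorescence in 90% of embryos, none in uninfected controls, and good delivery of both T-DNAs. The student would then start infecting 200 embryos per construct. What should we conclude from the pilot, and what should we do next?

The number that matters is morphogene-free plants per hundred embryos, while the pilot counts embryos that glow. To get such a plant, a cell must integrate the trait, avoid integrating the morphogenes, and still be induced to form an embryo. Fluorescence at four days needs only transient expression.

The dark controls rule out autofluorescence, and both T-DNAs arrive, so delivery is not my concern. Some cells will integrate both, but PCR will remove those plants, which is affordable if enough others regenerate.

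So what makes a cell with only the trait regenerate? At nine to one, it will mostly depend on a signal from an occasional neighbour that received the morphogenes. I know from the biology of these proteins that Wus2 can move between cells, whereas Bbm is thought to act mainly in the cell that makes it. Your construct puts the strong promoter on the factor that stays and the weak promoter on the factor that must travel. Auxin in the medium should switch Axig1 on, but that doesn't make it strong enough to supply surrounding cells.

The success of the single-vector system doesn't settle this, because there the selected cell makes both factors itself. Here the same cassettes could mainly stimulate the cells you intend to discard. Transient expression in cells receiving both T-DNAs, or unaided regeneration, might still give some clean plants. I therefore see a substantial risk of low yield, although failure is not certain, and the pilot would look identical either way.

Conclude only that delivery works, and hold the forty constructs. Take one trait construct through to rooted, genotyped plants, splitting embryos from the same harvests among the current helper, a helper with Wus2 under a strong promoter such as PLTP, and no helper. Count independent trait-positive, morphogene-negative plants per embryo infected. I expect the strong Wus2 helper to win, with moderate confidence. That comparison costs a few months against a year and 8,000 embryos, and the student should start the series with whichever arm yields enough clean lines from 200.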